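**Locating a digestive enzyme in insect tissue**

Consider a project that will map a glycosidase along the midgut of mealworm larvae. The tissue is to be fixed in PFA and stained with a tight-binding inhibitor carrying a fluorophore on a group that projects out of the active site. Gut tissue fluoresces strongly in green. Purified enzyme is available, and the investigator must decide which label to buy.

The usual choice is a far-red dye to escape autofluorescence, but this assumes that the label leaves binding untouched. Even an outward-facing dye can raise or lower potency substantially, and some conjugates that stain living cells fail on fixed ones.

Prepare a few conjugates with different dyes and assay them together with the parent inhibitor. Stain fresh and fixed midgut identically, with and without prior exposure to unlabeled inhibitor. Where only fresh tissue shows blockable signal, try another dye first. Choose the lowest background from among the probes that specifically stain fixed gut.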